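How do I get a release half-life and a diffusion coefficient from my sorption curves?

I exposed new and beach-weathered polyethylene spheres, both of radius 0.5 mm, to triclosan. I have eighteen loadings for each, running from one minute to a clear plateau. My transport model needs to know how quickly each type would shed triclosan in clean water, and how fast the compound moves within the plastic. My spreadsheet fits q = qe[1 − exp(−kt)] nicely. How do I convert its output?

Refit the curves with a model that includes the early diffusion transient before converting anything. While diffusion layers are developing in the plastic, triclosan enters faster than the steady-state rate, and this phase can supply half the load. Your equation can only accommodate it by raising k. Even with a handsome fit, the half-lives could be up to about ten times too short and rank the spheres backwards.

1. Confirm that you worked in the linear isotherm range and that the water lost less than 10% of its triclosan. Otherwise these equations need modifying.

2. Delete the (0,0) row and fit q = qe − (qe − q0)exp(−kt), letting q0 vary. It stands for the rapid early uptake, so keeping the origin brings much of the bias back.

3. Fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] by numerical integration from q(0) = 0. Here r0 is the initial rate and τ is the transient's relaxation time. Keep all four parameters positive. Take starting values of k and qe from step 2, and try several τ values with r0 ≈ q0/τ.

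4. Compare errors, early residuals and stability across starts. Choose the transient model if it consistently removes systematic misfit. Use step 2 if the transient ended before your first sample, although you then cannot estimate τ. Your original fit is adequate if q0 is negligible and the constants agree. If you cannot distinguish the models, carry the range forward.

5. Calculate the release half-life as ln(2)/k. If your transport model also needs an uptake constant, use ku = (qe/Cw)k, with loading and water concentration Cw both per unit mass.

6. Provided internal diffusion limits uptake, calculate the layer thickness δ = akτ/3, where a is the radius, and then D = δ²/τ. Verify that δ is well below 0.5 mm.

This model has had little independent validation, and extra parameters improve fits regardless of mechanism. Check D against independent measurements if you can.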